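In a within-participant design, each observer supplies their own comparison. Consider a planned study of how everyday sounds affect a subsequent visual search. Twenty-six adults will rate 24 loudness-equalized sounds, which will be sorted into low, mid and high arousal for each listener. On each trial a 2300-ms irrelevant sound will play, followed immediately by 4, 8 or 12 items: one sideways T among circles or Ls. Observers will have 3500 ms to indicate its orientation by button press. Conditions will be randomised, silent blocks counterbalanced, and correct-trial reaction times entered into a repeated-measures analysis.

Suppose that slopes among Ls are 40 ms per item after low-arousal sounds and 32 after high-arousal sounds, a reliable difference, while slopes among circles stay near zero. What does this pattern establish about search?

Your reaction times include seeing the display, finding the T, deciding and pressing, but the slope isolates the cost of each added item. If arousing sounds merely improved readiness or motor speed, they would subtract a similar time at every set size and leave the lines parallel. Your difference instead grows by 64 ms between 4 and 12 items. The flat slopes among circles fit continued pop-out, although they have no room to improve and so cannot show that the effect is exclusive to difficult search.

Could the slope fall without better search? Observers might abandon long searches and guess, or the deadline might remove slow trials. At 40 ms per item, the largest displays should take roughly 1000–1300 ms, so few responses will approach 3500 ms. Guessing would have to be frequent to cut the slope by a fifth. Because a target is always present and half of guesses are wrong, that would leave a conspicuous excess of errors at 12 items, roughly ten percentage points or more. This is unlikely in an easy orientation judgement with ample time, and your accuracy data will show it directly.

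The sounds could also differ in roughness or unpleasantness. Equal loudness, equal duration and 24 individually sorted clips make a single odd recording an unlikely cause, and differences in their value as timing cues should mainly affect the intercept. Qualities that consistently accompany arousal remain part of the manipulation.

With accuracy comparable, the pattern shows that attention-demanding search is more efficient after sounds the listener rates as highly arousing than after low-arousal sounds, costing about 20% less per item. It doesn't identify whether distractors are rejected faster, revisited less or filtered better, and it doesn't make search parallel. Use the silent blocks, allowing for their missing warning cue, to judge whether high arousal helps or low-arousal sounds hinder.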